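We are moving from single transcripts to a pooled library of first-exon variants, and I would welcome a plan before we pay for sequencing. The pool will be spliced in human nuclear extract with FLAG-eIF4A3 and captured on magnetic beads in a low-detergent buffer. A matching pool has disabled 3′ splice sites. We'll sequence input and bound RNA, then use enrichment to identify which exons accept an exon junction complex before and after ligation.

Put 1% Empigen BB into the capture mixture and all subsequent washes. Otherwise, stalled variants can become enriched simply because their spliceosomes have recruited eIF4A3. Empigen releases that protein but leaves the RNA-clamped eIF4A3–MAGOH–Y14 core intact, with no crosslinking needed. A parallel reaction containing FLAG-Y14 therefore provides confirmation, even though Y14 relies on eIF4A3 for its grip.

Sequence a low-detergent aliquot and tag-only controls too, normalising to a spike-in and input. Accept variants that both baits retain in Empigen. Evidence across substrates is limited, so first check recovery of one known positive transcript.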